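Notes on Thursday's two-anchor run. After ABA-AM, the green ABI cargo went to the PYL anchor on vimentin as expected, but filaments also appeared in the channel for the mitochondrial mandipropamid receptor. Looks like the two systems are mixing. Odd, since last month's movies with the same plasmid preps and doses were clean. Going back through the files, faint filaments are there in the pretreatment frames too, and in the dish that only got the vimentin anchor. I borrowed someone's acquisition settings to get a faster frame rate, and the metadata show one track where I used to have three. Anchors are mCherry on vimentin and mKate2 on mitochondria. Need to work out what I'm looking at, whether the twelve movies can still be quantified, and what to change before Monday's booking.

This is almost certainly mCherry bleeding into the mKate2 channel. Filaments before ABA, and in a dish with no mitochondrial receptor, can't be the two systems mixing. The borrowed single track excites everything at once and may also have changed the emission windows.

The twelve movies are probably usable. If the vimentin-only dish shows no mCherry in the green channel, I can measure green enrichment on filaments against each cell's baseline, excluding mitochondrial overlap. Anything using mKate2 needs unmixing first, including a correction for green spillover, which could brighten those filaments after ABA. Saturated movies can't be unmixed.

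For Monday:

1. I'll reload the three tracks from one of last month's files and check the lasers and emission windows. mCherry and mKate2 overlap heavily, so sequential scanning alone won't separate them.
2. I'll bring untransfected cells and green-only, mCherry-only and mKate2-only dishes, and image them under both setups. Thursday's exact settings will give me the background and coefficients for unmixing the movies.
3. I'll check that the vimentin-only dish looks blank in the corrected mKate2 channel before adding any drug.
4. I'll get the speed back by cropping or scanning bidirectionally.

If the reds still won't separate, I'll replace mKate2 with miRFP670 or HaloTag with a far-red dye.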